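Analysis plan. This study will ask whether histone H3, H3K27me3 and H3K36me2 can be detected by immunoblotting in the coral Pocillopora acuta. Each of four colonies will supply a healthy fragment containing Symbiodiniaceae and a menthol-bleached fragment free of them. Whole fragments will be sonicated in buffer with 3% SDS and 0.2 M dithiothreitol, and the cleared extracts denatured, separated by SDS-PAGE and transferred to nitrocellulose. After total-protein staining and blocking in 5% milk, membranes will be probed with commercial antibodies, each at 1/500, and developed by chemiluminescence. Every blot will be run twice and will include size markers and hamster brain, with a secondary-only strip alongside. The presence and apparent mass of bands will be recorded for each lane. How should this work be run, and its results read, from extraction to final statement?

Let's follow an H3 molecule. It sits in a nucleosome while we lift the fragment from the water, and a brief transfer won't erase its methyl marks. At lysis, proteases could clip its tail, removing K27. But sonication in 3% SDS and 0.2 M dithiothreitol unfolds those enzymes quickly, so with prompt heating, extensive loss is unlikely. Our molecule has had much longer to change during menthol bleaching, so differences between paired fragments could be real, without being attributable solely to symbiont loss.

Could our band be algal instead? Dinoflagellate histones are scarce and divergent, and a band in the symbiont-free fragments settles the question in favour of the host.

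So we can run this as planned. We sonicate promptly, clear the skeleton, heat, resolve on about 15% acrylamide and transfer to 0.2 µm nitrocellulose, checking small proteins with the stain. H3 is highly conserved, so we expect bands near 15–17 kDa, alongside hamster H3 and absent from the secondary-only strip. We record any smaller bands as possible clipped forms. We then report H3, H3K27me3 and H3K36me2 immunoreactivity, with apparent masses, for each colony and condition. A blank coral lane with a positive hamster lane means only that the target was not detected with that antibody.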